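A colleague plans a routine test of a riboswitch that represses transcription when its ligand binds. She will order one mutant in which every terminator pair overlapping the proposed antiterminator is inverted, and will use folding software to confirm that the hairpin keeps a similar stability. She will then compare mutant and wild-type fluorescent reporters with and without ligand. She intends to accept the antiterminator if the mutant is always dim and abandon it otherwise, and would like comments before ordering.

Most people would start with the same complete inversion, since it promises to destroy the antiterminator while sparing the terminator. However, preserved pairing and GC content do not guarantee termination, and a predicted fold does not measure it. The Bacillus subtilis yxjA switch in an E. coli plasmid reporter locks off with a small inversion but sticks on with a complete one. Her rule would reject the model in that case. The tolerances of yxjA are not established for other terminators or its native host, so she should check her own.

My main request is that she build up gradually. She should identify the terminator pairs whose 5′ bases also pair in the antiterminator, then invert one, two and three cumulatively from each end. Both ends are worth using because damage depends on position as well as number. This layout is workable, though it has not been shown to be the best.

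She should measure each mutant next to wild type in both conditions. The smallest inversion that stays dim supports her model and finishes the series. Longer ones are needed only if switching persists.

I would also remove the rule that a bright mutant ends the hypothesis. For any such mutant, she should delete the aptamer, including the antiterminator's upstream strand, using identical boundaries in mutant and wild type. She should read these with a blank and a no-terminator reporter and confirm that the wild-type deletion is dim. A mutant brighter by more than replicate scatter has a leaky terminator, which calls for fewer inversions or the other end. Equally dim deletions call for a search for unintended pairing with the missing sequence, and a redesign.

If leakage precedes any locked-off mutant, she can try altering the antiterminator's upstream strand, although this is unproven and can confound matters by changing aptamer pairing.

I recommend going ahead once the two short series replace the single mutant.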